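A cell biologist would assume that antibody signal in the tubulin region of a blot belongs to tubulin. According to my reading, though, the enzyme TTLL11 also adds glutamate chains to an unidentified protein running between the two tubulins. Counting it makes defective mutants look active. An enzyme can evidently put its other products right where one is measuring.

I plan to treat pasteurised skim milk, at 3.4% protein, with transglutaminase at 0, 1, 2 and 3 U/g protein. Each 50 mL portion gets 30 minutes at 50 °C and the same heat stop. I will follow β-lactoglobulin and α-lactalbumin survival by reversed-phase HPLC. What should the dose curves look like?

My enzyme also has several substrates, and my detector will add up everything within a window. The whey window is my tubulin region, and cross-linked material is the probable intruder. The zero-dose sample cannot correct for it, because the enzyme creates it. My curves may therefore stay level or climb, exaggerating survival.

On the blot, the extra band can be resolved and excluded. I have no distinct extra peak to exclude, and another HPLC method may mislead too.

Since whey peaks in treated milk can increase while monomers are being consumed, I need another separation principle before claiming preservation. I will add unheated milk to the series and run everything on non-reducing SDS-PAGE, using a 4–20% gradient and milk standards. If the whey bands fade with dose, I will record modification, however reassuring the curves look.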